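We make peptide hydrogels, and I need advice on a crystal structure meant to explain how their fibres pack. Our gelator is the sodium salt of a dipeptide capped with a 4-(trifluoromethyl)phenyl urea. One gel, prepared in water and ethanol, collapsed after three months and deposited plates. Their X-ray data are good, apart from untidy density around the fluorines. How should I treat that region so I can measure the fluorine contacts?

Those plates may contain a different molecule from your gelator. Aryl CF₃ in similar salts can become COOH on standing in aqueous ethanol, although the evidence is limited. A disorder model would then give you fictitious fluorine contacts.

Refine with the terminal atoms left out. Carboxyl will appear as two peaks, roughly 123° apart, coplanar with the carbon and its ring attachment. Submit the expelled liquid, rinsed plates and fresh gelator for accurate negative-ion mass spectrometry, watching for a species 23.998 Da lighter. Model rotating CF₃ only if the plates retain fluorine.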